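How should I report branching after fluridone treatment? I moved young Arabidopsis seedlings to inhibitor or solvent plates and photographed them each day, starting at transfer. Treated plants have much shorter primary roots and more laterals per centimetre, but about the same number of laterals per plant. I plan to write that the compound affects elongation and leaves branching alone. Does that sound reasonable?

Equal totals do not establish that. After such a transfer, the root that was already there produces extra laterals, while subsequent growth produces far fewer. The gain and loss can add up to no change. Restricting your count to new growth would conceal the gain too.

Your photographs can settle it. Find each tip in the first image and carry that position through the series. Record lateral number and root length on either side, then compare old with old and new with new across treatments, concentrating on days three to four. A larger count on the old portion is a real response, since nothing has been divided by length. If you also give overall density, use the distance from the root–shoot junction to the youngest emerged lateral as the denominator.

Plot both portions by day as well. The stimulation seems to follow a rise in root auxin during the first day, whereas growth inhibition deepens from roughly 60 hours. That schedule may shift on your medium, and the plots will help you choose a scoring day.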